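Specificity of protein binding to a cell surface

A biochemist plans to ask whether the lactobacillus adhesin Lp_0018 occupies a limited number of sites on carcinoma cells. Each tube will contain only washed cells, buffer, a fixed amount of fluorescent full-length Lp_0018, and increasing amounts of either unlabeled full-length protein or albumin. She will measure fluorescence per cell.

The signal arises from labeled molecules occupying cell-surface sites, and it falls as unlabeled molecules take their places. When the labeled objects are bacteria, full-length Lp_0018 instead links them to the cells, raising adhesion roughly ten- to thirtyfold at 10 µg/ml. That design requires a shortened competitor unable to bind bacteria.

These tubes contain no bacteria to link, so ordinary competition applies. She should use the full-length protein as planned and read a dose-dependent decline, relative to albumin, as evidence of saturable binding.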